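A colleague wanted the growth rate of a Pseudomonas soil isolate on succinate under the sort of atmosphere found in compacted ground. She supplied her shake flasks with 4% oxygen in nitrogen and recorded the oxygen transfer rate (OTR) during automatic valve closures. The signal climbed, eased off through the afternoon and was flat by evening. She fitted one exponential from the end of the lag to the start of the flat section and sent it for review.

This fit will underestimate the unrestricted growth rate. At 4% oxygen, OTR should be expected to bend into its plateau over hours, so the afternoon points probably belong to an already restricted culture. One likely reason is that each closure, together with rising respiration, removes an appreciable share of the headspace oxygen and weakens transfer. She should plot ln(OTR) against time and take the slope of the early straight section only. Evidence across organisms is thin, so she should also look for dips and downward drift in her raw oxygen readings.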